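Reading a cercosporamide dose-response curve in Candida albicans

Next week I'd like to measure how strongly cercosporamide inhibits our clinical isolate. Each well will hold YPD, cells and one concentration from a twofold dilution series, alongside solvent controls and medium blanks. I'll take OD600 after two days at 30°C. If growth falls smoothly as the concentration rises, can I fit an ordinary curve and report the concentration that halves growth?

Best answer: Fit the curve and report it as you planned. Subtract the blank, divide each reading by the solvent control, and fit relative growth against log concentration. Keep the solvent level constant, use independent cultures as replicates, and make sure the tested concentrations bracket the point where growth is halved.

The known trouble with cercosporamide concerns a drug combination. In a clinical C. albicans isolate grown in YPD, it enhances the ergosterol synthesis inhibitors fluconazole and fenpropimorph but fails to enhance terbinafine. That can wrongly suggest Pkc1 is irrelevant, although staurosporine enhances terbinafine in that isolate and laboratory strains without PKC1 are hypersensitive to it. Someone investigating terbinafine tolerance should use staurosporine, and turn to genetics to pin the effect on Pkc1.

Your wells contain a single drug. There is no partner whose effect could be masked, and your measurement directly answers your question about how much cercosporamide reduces growth. Run the series as designed, and give the half-inhibitory concentration along with the isolate, medium, temperature and incubation time.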